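A mutation aimed at one activity may take a second with it, making the first seem more necessary than it is.

The Rev protein of an equine virus carries RNA out of the nucleus. A substitution used to prevent its copies from assembling also misplaces it within the cell, so even RNAs needing little assembly go unexported.

Likewise, an alanine introduced to block phosphorylation of phospholipase D1 reportedly eliminates the enzyme's baseline activity, although nobody knows why. Its failure to respond to stimulation then says little about whether phosphorylation drives the response.

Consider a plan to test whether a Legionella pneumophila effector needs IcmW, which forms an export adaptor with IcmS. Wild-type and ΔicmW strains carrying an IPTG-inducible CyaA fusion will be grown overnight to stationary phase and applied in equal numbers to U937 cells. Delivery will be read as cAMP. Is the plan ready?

Nothing here measures what the mutation should spare, so wider damage would pass for a specific requirement. The counterpart of Rev's location, or the phospholipase's baseline, is a working exporter. Cells lacking IcmS degrade its coupling protein, DotL, at the onset of stationary phase, depressing even adaptor-independent export. Cells lacking IcmW may too, in which case phase-matched cultures would overstate dependence.

First settle this by immunoblotting DotL hourly in both strains, and add the independent effector RalF, which should be exported equally. Since the apparatus functions during growth, induce in early exponential phase for about 2.5 hours and harvest in late exponential phase, ahead of any DotL loss.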